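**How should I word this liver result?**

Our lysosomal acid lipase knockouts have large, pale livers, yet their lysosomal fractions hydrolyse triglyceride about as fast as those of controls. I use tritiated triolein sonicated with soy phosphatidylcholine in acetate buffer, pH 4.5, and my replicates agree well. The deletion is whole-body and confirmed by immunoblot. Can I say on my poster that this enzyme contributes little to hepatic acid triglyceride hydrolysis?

**Best answer:** Your emulsion has no negatively charged phospholipid. Without one, lysosomal acid lipase underperforms in your controls while other acid lipases keep working, so the totals can match even with a complete deletion.

Before writing that sentence, remake the substrate with phosphatidylcholine and phosphatidylinositol at 3:1 by moles, using 45 µM total phospholipid for 300 µM triolein. Test the same fractions on the old and new mixtures together. Controls should now pull ahead of knockouts. Base your conclusion on the new mixture, and use plain phosphatidylcholine when you want to favour the other enzymes.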